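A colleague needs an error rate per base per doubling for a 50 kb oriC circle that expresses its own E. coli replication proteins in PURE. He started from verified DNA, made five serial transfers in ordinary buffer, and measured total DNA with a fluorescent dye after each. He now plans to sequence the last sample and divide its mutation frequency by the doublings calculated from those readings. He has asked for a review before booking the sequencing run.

His denominator is valid only if the full circle was what kept doubling. Smaller oriC circles can emerge within a few transfers, and the dye counts them too. He should examine his saved samples on a gel. If lower bands accumulate, he needs a new series, but he need not assume it requires emulsions. These competitors probably form through breakage and religation, and limiting their formation can suffice despite shared proteins.

He should restart from verified stock, since dextran is not known to eliminate established competitors. Using the full circle, he should identify shortages by adding purified proteins in groups and then singly, improving primase or single-stranded DNA-binding protein expression through N-terminal tags or codon optimization if necessary. He also needs inward-facing ter sites flanking oriC, Tus, RecG, RecJ, and exonucleases I, III and V.

The essential change is 8% (w/v) dextran 200,000 in every reaction and its outer buffer. Each round starts at 50 pM in 10 µl, dialyzed against 150 µl across a 6–8 kDa membrane, and shakes for nine hours at 37°C. A dextran-free control should continue for at least three rounds.

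After each round, an aliquot is diluted fivefold into replication buffer with supercoiling and repair enzymes and RNase A, held for 15 minutes at 37°C, and run beside a dilution series on 0.5% agarose. Full-length supercoiled output over input gives F, and the unpurified reaction is diluted F-fold into fresh mix. Total doublings, D, equal the sum of log2(F).

If F stays steady and smaller bands do not build up, he can sequence the starting and final DNA with an error-corrected method. The rate is approximately the increase in mutations per base divided by D. Selected changes, especially at the origin, need separate treatment. Gels can overlook rare deletions, and extending beyond five rounds to collect more mutations would require fresh validation.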